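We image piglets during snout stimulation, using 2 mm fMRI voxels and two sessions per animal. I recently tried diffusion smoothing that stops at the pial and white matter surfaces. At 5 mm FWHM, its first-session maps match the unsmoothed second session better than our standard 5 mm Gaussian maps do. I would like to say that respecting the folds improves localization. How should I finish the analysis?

First find out whether a smaller Gaussian does equally well. Piglet cortex is roughly one of your voxels thick, so stopping at its surfaces sharply reduces averaging, which your unsmoothed reference may reward.

Smooth many unit-variance white noise volumes using each animal's geometry. The reciprocal of the output variance counts the voxels effectively averaged. Reduce the Gaussian width until the gray matter medians agree, and confirm similar residual variance in your scans. Rescore alongside no smoothing. Claim improved localization from the folds only if diffusion beats both controls.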